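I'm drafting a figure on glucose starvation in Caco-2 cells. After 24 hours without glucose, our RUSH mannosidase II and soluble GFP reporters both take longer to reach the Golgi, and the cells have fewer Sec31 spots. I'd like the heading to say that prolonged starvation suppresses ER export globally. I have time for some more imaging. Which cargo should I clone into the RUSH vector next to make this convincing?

Spend that time on different mechanisms. Starvation might slow biotin uptake or unhooking, which would delay any RUSH cargo you chose. Sec31 spots cannot confirm the claim either, since exit sites can dwindle while transport recovers.

Compare fed, two-hour-starved and 24-hour-starved cells using RUSH and a self-aggregating mutant FKBP cargo, freed by 50 µM synthetic FKBP ligand in matching medium. Also measure the initial brightening of new peripheral puncta of knock-in SNAP-tagged ERGIC-53, which requires no trigger.

Keep your heading only if all three are slow at 24 hours. If RUSH alone lags, describe a cargo- or assay-specific effect.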